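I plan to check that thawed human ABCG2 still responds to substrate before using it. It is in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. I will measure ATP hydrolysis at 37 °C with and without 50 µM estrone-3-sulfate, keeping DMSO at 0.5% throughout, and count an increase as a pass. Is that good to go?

Best answer: Solvent effects won't confound the comparison, because your DMSO is matched. What catches the eye is that you expect acceleration from an enzyme that already runs quickly without cargo. A substrate can lower such a rate, provided that the cycle with cargo is slower than the cycle without.

That happens with topotecan, which stimulates ABCG2 in liposomes but slows it in these discs, probably by hindering closure. With that drug, your rule would reject good aliquots.

You are using estrone-3-sulfate, however, and with it the slower loaded cycle is missing. The high basal rate in these discs is no ceiling, and this substrate pushes hydrolysis above it. A rise is therefore the right sign of a responsive preparation. Run the assay at 50 µM as written, and pass the aliquots that exceed their drug-free rate.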